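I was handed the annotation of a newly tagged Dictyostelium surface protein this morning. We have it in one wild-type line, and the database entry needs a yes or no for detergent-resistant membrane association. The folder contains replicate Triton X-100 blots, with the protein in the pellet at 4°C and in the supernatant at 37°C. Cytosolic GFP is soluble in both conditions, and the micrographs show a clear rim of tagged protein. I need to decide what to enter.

The standard reading pairs cold insolubility with warm solubility, and its weakness is that strongly and weakly associated proteins can both pass. If I were comparing strains, that could conceal a real difference, and I would add an extraction near 20°C, tuned to where the control begins dissolving. But I have one line and a yes-or-no question, so there is no difference in strength to conceal. Two temperatures suffice. Warm release argues against aggregation, and soluble GFP supports complete lysis. I'll enter yes, without claiming it proves rafts in living cells.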